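How can an assay overlook something plentiful? When E. coli with a weakened outer membrane releases a peptide in a stirred reactor, acid extraction and chromatography may find almost none. Dissolving the sample in detergent reveals it on a gel, probably by opening tiny membrane sacs that enclose it.

Cultured human T cells offer a firmer example. Over time they hold much of their TIM-3 receptor internally, where antibodies added to intact cells cannot bind it. Staining fades even as whole-cell extracts show more protein. Both assays appear to count only what is accessible.

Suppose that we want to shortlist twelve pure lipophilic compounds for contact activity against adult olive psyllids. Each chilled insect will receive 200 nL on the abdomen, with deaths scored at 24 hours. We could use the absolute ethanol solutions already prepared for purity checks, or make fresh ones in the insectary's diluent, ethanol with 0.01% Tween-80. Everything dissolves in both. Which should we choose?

This readout also requires passage through an enclosure, so limited access will pull it downward.

| Case | What must meet | What lies between | Underestimate |
|---|---|---|---|
| Reactor | Acid and peptide | Vesicles, probably | Yield |
| T cell | Antibody and receptor | Cell membrane | Expression |
| Psyllid | Compound and target | Waxy cuticle, probably | Potency |

Equal solubility therefore does not make the two options equivalent, and the ready-made solutions could cost us good candidates. Extracts can be dissolved outright, but living insects need an aid mild enough to leave controls healthy.

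Choose the diluent. In Asian citrus psyllids, that trace of nonionic surfactant can turn an apparently inactive lipophilic compound into a potent contact insecticide. A benefit in olive psyllids remains a suspicion, so test a few compounds in both vehicles, each against its own control. For the screen, hold Tween-80 at 0.01% in every dose and control, and confirm that vehicle mortality stays under 10%.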